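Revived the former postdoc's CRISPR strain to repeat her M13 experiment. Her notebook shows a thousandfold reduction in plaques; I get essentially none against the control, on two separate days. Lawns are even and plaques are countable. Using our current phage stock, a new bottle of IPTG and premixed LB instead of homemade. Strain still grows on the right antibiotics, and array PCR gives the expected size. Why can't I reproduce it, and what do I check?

My first suspect is the phage stock, followed by weak induction. Your M13 may lack her target or carry an escape mutation, and a single change in the PAM or seed can abolish protection. Countable plaques on both strains show that the F pilus and plating are fine.

1. Sequence the protospacer and PAM from your stock and a few plaques on the control lawn, and compare them with her spacer. Laboratory M13 derivatives differ, and she may have used an engineered target. If there's a mismatch, recover her stock or grow a verified plaque on a host without CRISPR.

2. Check induction against her notebook. Make fresh IPTG, use her concentration (typically 0.1 to 1 mM) in the culture and both agar layers, and allow two to three hours before infection. Some strains also need arabinose, usually 0.2%, which is easily omitted from notes. Premixed LB is a less likely culprit, but compare the salt and check for added glucose, which represses lac and ara promoters.

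3. Consider a defective revived clone. Antibiotic resistance and array size say nothing about the cas genes or point mutations in the spacer. Test three or four colonies from her earliest freezer stock, and sequence the array and any cas plasmids if they differ.

The quickest way to separate these is one afternoon of spot titres. Put tenfold dilutions of her phage, if any survives, and yours on CRISPR and control lawns, comparing your current reagents with homemade LB and a proven IPTG stock. If only her phage is blocked, it's the stock. If her conditions restore protection, swap the reagents singly. Match her incubation temperature throughout.

If nothing protects, transform induced cells with a compatible plasmid carrying the protospacer and PAM, alongside empty vector. A large drop means interference works and sends you back to the phage. A modest drop keeps induction and the clone under suspicion, since a weakened system can still hinder a plasmid while letting M13 plaque normally. No drop with proven inducer means I'd rebuild the strain from verified parts.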